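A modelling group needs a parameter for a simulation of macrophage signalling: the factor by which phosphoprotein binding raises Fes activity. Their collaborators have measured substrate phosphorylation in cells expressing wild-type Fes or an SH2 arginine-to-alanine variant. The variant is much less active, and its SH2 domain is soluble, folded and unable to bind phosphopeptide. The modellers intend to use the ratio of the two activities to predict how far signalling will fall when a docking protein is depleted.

A kinase specialist would notice that the mutated domain also presses against the catalytic domain and helps activate it. The required check follows from that double role.

As a simple model, let ligand-free wild-type activity be A, and let binding multiply it by L. Wild-type activity is then A × L. The variant cannot bind, but its substitution may also multiply activity by a factor C through the interface, giving A × C. The measured ratio is therefore L/C.

The simulation needs L, because depleting a partner leaves the enzyme unmutated. If interface damage halves activity, the ratio overstates L twofold. Folding tests cannot establish that C is one, because a folded domain can have an altered surface.

Since C exists without ligand, we should seek its signs without ligand, and since it is local, we need a signal from each residue. This leads to the procedure.

1. Identify the contact residues in active Fes, as an inactive arrangement could mislead.
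2. Acquire ligand-free ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and variant SH2 domains, holding pH, salt, temperature and concentration equal. Assign the backbone with ¹³C/¹⁵N material if necessary.
3. Combine each residue's displacements as Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Select lost peaks and those about two standard deviations above the background of barely shifted peaks.
4. Locate them on the structure. Pocket-only changes support using the ratio. Interface changes leave L unresolved, so screen for a cleaner substitution or measure ligand stimulation of purified wild-type enzyme.
5. Establish whether the contact affects activity using a bulky or charge-reversed mutant with normal ligand affinity. Alter the SH2 side first to spare the catalytic machinery, reversing clustered charges together if needed. Test a salt bridge by seeking rescue through the opposite reversal in its partner.

Shifts cannot be converted into C. They also sense nearby charge, and an isolated domain does not reveal contact strength in the whole enzyme. How often such perturbation occurs is poorly known. If it appears here, tell the modellers that the pocket is needed and appears coupled to the interface, but that this ratio cannot fix their parameter.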